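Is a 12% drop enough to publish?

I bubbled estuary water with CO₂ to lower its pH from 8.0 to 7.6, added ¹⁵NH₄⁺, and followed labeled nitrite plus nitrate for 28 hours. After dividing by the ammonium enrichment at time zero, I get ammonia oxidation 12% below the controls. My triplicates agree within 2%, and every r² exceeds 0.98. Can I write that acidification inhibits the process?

Best answer: Not yet. The community keeps releasing unlabeled ammonium, and faster release at low pH could produce your entire drop with oxidation unchanged. Triplicates share that error, and the curves stay almost straight even when enrichment halves.

Measure ammonium's ¹⁵N fraction through time in both treatments, then divide each slope by its bottle's time-averaged fraction. Alternatively, repeat with parallel ¹⁵NO₂⁻ bottles, where production of unlabeled nitrite measures ammonia oxidation independently. Claim inhibition only if the drop survives either check. Until then, report apparent rates and say that unequal label dilution could explain them.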